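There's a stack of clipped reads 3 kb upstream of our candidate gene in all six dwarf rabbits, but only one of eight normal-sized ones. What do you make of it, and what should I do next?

It looks like a real structural variant, and a good lead. With a single stack, my first guess is a transposon insertion, followed by one end of a deletion, then a duplication or inversion. It could affect regulation from there, but it could also just mark a linked haplotype or a breed difference.

First, view the region in IGV with soft clips shown, assemble the clipped tails, and search the consensus against the rabbit genome and Dfam. Many repeat hits, a poly(A) tail, or opposing clips about 5 to 20 bases apart point to an insertion. A unique match nearby with reduced depth between suggests a deletion. Increased depth with outward-facing pairs suggests a tandem duplication, while same-strand pairs suggest an inversion. Check that the seven negative rabbits have enough coverage to reveal a heterozygote, ideally 15 reads or more.

Next, genotype all 14 with a three-primer PCR, using two primers in unique flanking sequence and one in the clipped sequence. Aim for distinguishable products of about 200 to 500 bases, and Sanger sequence the junction. If you can't resolve the structure, try long-range PCR or long reads from one dwarf. Should both alleles prove intact, check whether the clipped reads align only to a short repeat. They may come from an insertion elsewhere, so look for other stacks across the linked region.

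The normal-sized carrier doesn't rule it out. If that animal is heterozygous and the dwarfs are homozygous, it fits a recessive allele. If they share a genotype, recheck its identity and adult size, then consider incomplete penetrance or linkage to the true variant. Also type everyone for the known dwarf allele, a roughly 12 kb deletion removing the start of HMGA2, which causes dwarfism in heterozygotes and is lethal in homozygotes. If HMGA2 is your candidate, compare breakpoints before ordering anything.

If the association holds, test dwarf and normal littermates to separate it from ancestry. Only then would I measure expression, ideally comparing the two alleles within heterozygotes.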